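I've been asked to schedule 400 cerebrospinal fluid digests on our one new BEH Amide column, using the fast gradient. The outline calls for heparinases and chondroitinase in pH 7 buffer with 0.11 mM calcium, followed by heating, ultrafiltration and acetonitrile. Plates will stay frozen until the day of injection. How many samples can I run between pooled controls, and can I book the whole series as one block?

Decay in the autosampler is the obvious worry, but no plate will sit there beyond its own day. What does last for the whole booking is the column's exposure to leftovers from the reaction. Something harmless in one injection may not be harmless in hundreds, and any timetable assumes that the separation holds.

Following the ingredients through, I see that nothing takes out free calcium. It is the presumed reason why this column has been reported to deteriorate quickly on such digests. The report comes from a single laboratory and gives no rate, so I can't calculate a safe block length. Frequent controls would only tell me when isomers had begun to merge and inflate my numbers.

The preparation has to change before I book. I'll bring each finished digest to 2.5 mM EDTA to preserve the column, then heat at 95 °C for 10 minutes. I'll order 30 kDa regenerated cellulose plates, because polyethersulfone and polypropylene can release PEG-like material. Then I'll provisionally book one block, start with a control every ten samples, and allow up to about 50 injections beforehand for conditioning with pooled, EDTA-treated matrix.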